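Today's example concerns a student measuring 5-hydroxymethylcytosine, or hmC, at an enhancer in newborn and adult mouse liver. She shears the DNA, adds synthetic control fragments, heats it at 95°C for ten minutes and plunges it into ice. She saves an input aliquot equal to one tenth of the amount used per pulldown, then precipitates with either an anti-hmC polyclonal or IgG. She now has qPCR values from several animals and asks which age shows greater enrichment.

These numbers arise because antibody retains fragments containing hmC, and qPCR reports how many copies of the enhancer were retained. More copies give an earlier threshold cycle, or Ct.

Before calculating, ask what the antibody encountered. In duplex DNA, recognition can depend on the cytosine across the CpG. A reagent may bind hmC facing methylcytosine yet miss hmC facing unmodified cytosine, although we do not know how common that is. With native fragments, we would check matched synthetic duplexes first. But this student heated and rapidly chilled her DNA. Her antibody encountered single strands, with no partner to influence it, so the ordinary analysis is appropriate.

First, check that technical replicates agree, that each primer pair gives one product, and that amplification is close to a doubling per cycle.

Second, adjust the input. It represents one tenth of the material, so subtract log2(10), or 3.32, from its Ct.

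Third, calculate recovery for every pulldown as percent input = 100 × 2^(adjusted input Ct − pulldown Ct).

Fourth, do the same for IgG. This shows how much DNA comes down nonspecifically, and a believable signal must stand well above it.

Fifth, examine the synthetic controls. Fragments containing hmC should be recovered similarly across tubes, while methylated and unmodified fragments should stay near background. Repeat any pulldown that fails these checks.

Finally, compare percent input between ages, treating each animal as one replicate, and report the difference with its confidence interval.

If adults show reliably greater recovery, she can report greater hmC enrichment at that enhancer in adults. The value is a relative measure over the fragments her primers detect. It does not give the percentage of cytosines modified or reveal what originally sat on the other strand. Her question requires neither, so she can go ahead with the data she has.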